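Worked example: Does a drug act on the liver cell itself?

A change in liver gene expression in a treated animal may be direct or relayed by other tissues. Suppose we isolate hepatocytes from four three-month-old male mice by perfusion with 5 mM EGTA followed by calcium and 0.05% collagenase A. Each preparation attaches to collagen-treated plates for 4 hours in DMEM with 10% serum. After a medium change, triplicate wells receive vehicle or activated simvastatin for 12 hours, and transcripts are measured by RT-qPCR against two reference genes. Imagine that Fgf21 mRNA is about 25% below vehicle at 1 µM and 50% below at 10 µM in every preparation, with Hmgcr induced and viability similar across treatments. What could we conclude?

Hepatocytes change their gene expression after isolation, so Fgf21 might fall with culture time alone. However, vehicle and drug wells come from the same preparation and spend equal time in culture. Any such drift is already in the control value and cannot explain a difference that grows with dose. Similar viability and rising Hmgcr argue against general toxicity, and the Hmgcr response also confirms that the statin is active. The effect recurs in four independent preparations, with no other organ present to relay it.

We can conclude that simvastatin acts directly on cultured mouse hepatocytes to lower Fgf21 mRNA, by about a quarter at 1 µM and a half at 10 µM within 12 hours.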